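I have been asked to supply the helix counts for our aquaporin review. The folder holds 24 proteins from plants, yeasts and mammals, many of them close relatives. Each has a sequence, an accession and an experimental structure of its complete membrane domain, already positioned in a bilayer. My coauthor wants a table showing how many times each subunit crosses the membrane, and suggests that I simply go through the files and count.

Every protein here comes with experimental coordinates for its whole membrane domain, so I can see each crossing directly.

A folder of close relatives would worry me if I had to infer the helices from sequence. A predictor that scores well on diverse proteins can repeat one mistake throughout a family, however familiar the fold. Labs have had mixed results on which tools suffer, so I would have to test several on well-characterized aquaporins and build a consensus constrained by experimental evidence. But no sequence predictor contributes to these counts, so that error has no way in. My coauthor's suggestion is right, and I will proceed as follows.

1. I will match each structure to its accession and select one subunit, since aquaporins form tetramers and the table is per chain.
2. I will set aside any tags, fusion partners or bound antibody fragments, which are not part of the native protein.
3. With the bilayer boundaries displayed, I will follow the chain from its N-terminus and record the first and last residue of every helix that passes from one side to the other.
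4. I will list the two short pore helices separately. They belong to loops that enter the membrane and return to the same side, so neither counts as a crossing.
5. I will check that successive crossings alternate in direction. I expect six, with both termini in the cytosol, and will reopen any file where my tally differs.
6. I will enter the count, the residue ranges and the structure identifier in the table.

The caption will say that the counts were read from experimental structures and apply to these 24 proteins. I can start on the first file this afternoon.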